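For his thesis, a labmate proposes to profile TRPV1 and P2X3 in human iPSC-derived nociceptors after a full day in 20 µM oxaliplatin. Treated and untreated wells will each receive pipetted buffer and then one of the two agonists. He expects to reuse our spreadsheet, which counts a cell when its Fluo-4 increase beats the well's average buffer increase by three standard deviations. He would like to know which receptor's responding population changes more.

The spreadsheet may hold his treated cells to a tougher standard. In the line and setup where the effect is known, this regimen makes some neurons respond to buffer alone. Just one cell in ten responding equally puts the cutoff at that response's full amplitude, so any lesser agonist signals vanish from the count.

He should add a ceiling, chosen before any comparison, that clears untreated buffer noise but sits below convincing agonist responses. Each well then uses the lower of the ceiling and its usual cutoff. The exception is a well whose spread comes from drift or movement, which keeps the higher value. Another column should flag cells that cross the ceiling on buffer.

This is a reasonable repair, with no assurance of how many real responders it brings back. He should not expect it to erase a P2X3 decline, which occurs even with capping. Tetrodotoxin at 3 µM removes buffer responses and preserves TRPV1 responses, but its suitability for P2X3 is unconfirmed.

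I recommend capping both assays, reporting the flagged percentage, and accepting differences that hold across ceilings and without flagged cells.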